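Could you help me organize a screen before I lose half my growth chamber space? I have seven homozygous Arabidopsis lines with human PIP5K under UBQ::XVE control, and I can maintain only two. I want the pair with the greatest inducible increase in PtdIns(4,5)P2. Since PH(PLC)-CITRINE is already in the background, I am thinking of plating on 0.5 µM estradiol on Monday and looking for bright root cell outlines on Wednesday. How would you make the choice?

I would make it by radiolabeling, and I would save seed from all seven lines until that is done. Your Wednesday session could show no bright outlines even in an excellent line. After 48 hours on 0.5 µM estradiol, PH(PLC)-CITRINE remains in the cytosol of HsPIP5K roots, although the seedlings undergo a massive shift from PtdInsP toward PtdInsP2. Rapid lipid turnover is one possible explanation, but it is unproven.

Start by growing enough material for an induced set and a mock set from every line. Each set needs three replicates, with three six-day-old seedlings in each. That comes to 18 seedlings per line and 42 samples overall. Give the mock sets the same amount of solvent, and stagger the handling so that all lines have equal time on estradiol. A longer exposure or higher dose produces a bigger shift and could make an ordinary line look exceptional.

In your approved isotope area, incubate each sample with 10 µCi of ³²P-orthophosphate for about 20 hours. Extract the lipids, resolve them by thin-layer chromatography, and read the plates on a phosphorimager. Quantify both the PtdInsP and PtdInsP2 spots. Dividing the PtdInsP2 signal by the PtdInsP signal gives a convenient ratio that does not depend on how much extract you loaded. Compare induced with mock within each line, and check that the replicates agree.

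Those numbers describe whole seedlings, so they will not tell you whether the product collects at the root plasma membrane. For a microscopy panel, cross your eventual choices to PH(FAPP1)-CITRINE. This PtdIns4P sensor leaves the plasma membrane upon induction, providing a qualitative sign that the kinase is working. Whether it can order lines by strength is unsettled.

Give your chamber space to the two lines with the strongest consistent lipid conversion, even if their PH(PLC) signal is entirely cytosolic.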